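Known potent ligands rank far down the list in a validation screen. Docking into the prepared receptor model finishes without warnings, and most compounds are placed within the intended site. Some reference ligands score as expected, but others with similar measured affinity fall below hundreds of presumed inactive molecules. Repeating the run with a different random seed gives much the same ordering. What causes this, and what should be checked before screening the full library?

The likeliest cause is a rigid pocket that suits only some chemotypes. Reproducible rankings argue against random sampling failure. Compare the poses of missed and successful ligands, checking in this order:

- If failures share a scaffold or bulky substituent, suspect the receptor conformation. Redock with van der Waals radii scaled to about 0.7. If they recover, add another structure or an induced-fit model.
- If they miss a key polar contact, check ligand protonation, tautomers, stereochemistry and ring conformers, then pocket histidines and acids. This is the quickest fix.
- If contacts need a bridge or something blocks them, review waters, metals and cofactors, and dock with and without conserved waters.
- If poses look right, plot score against heavy-atom count, logP and charge. A strong trend suggests scoring bias, so use property-matched decoys and try another scoring function.

Also confirm that the missed ligands bind this site noncovalently. Where a crystal pose exists, minimize and score it in place: a better score than the docked pose indicates a search problem, while a worse one implicates the receptor or scoring.

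Screen once held-out actives from each main chemotype enrich in the top few percent, without expecting scores to track affinity. If a series still fails, cover it with a parallel shape or pharmacophore search.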